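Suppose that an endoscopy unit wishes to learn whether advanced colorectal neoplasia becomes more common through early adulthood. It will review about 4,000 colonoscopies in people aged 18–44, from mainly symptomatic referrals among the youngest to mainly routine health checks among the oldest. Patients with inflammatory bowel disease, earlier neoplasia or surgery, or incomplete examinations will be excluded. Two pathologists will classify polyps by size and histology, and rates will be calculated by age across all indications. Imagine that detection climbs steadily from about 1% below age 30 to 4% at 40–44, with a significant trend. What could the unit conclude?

The reason for colonoscopy changes with age here, so the comparison is largely between younger people with symptoms and older people without them. What matters is which way that pushes the rates. Symptoms such as rectal bleeding raise the chance of finding advanced neoplasia, while vaguer complaints make little difference. The youngest group should therefore have a rate similar to or above that of their peers, whereas the oldest should be closer to ordinary screening prevalence. This tends to flatten an age gradient. To create a fourfold rise, symptomatic patients would need to have far less neoplasia than symptom-free people of the same age, which is implausible.

The unit can conclude that advanced colorectal neoplasia becomes more common through early adulthood among the people it examines, rising from about 1 in 100 below age 30 to 1 in 25 at 40–44. Those percentages describe its own patients, and the changing mix of indications is more likely to have understated the rise than exaggerated it.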